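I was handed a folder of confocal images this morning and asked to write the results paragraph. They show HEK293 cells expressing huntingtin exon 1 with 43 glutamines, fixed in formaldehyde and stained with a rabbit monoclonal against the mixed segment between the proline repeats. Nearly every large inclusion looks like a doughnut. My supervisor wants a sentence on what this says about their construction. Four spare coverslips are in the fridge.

I could write that the centers are too dense for antibodies, but one clone cannot establish that. Another against the same domain may fill these very doughnuts. I'll co-stain the spares with our antibody and mouse clones against the pure proline repeats, one per coverslip, without retrieval. Then I'll plot both signals across each center. If a mouse antibody fills the hole, general exclusion is unlikely, and I'll describe different epitope availability in rim and core. Until then, I can only say that our epitope was detected at the rim.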